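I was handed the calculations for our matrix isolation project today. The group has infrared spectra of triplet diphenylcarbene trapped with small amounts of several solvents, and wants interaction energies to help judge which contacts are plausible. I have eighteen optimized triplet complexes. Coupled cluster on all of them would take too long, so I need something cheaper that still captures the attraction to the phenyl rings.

HFLD should fit, since it adds local coupled-cluster dispersion to Hartree–Fock. My instinct is to keep everything spin-pure, but only the dispersion calculation requires that. Memories of bad unrestricted MP2 energies aren't a reason either, as that behavior doesn't carry over.

So I'll start from unrestricted Hartree–Fock (UHF), compute complex minus fragments with counterpoise correction, and add dispersion obtained from quasi-restricted orbitals (QROs). For carbenes I expect no average gain from UHF, but it remains the best general default.

What could change my mind is ⟨S²⟩. A triplet should give 2.0, and this one is delocalized, so I must look at the bare carbene as well as every complex. Beyond roughly 2.2, I'll also assemble totals from QRO and restricted open-shell reference energies. That boundary is poorly established, and with heavy contamination all three could be off by a few kcal/mol.

I'll therefore run DLPNO-CCSD(T) on one complex, preferably where they differ most. If its decomposition shows a big nondispersive contribution, I'll have to use the full method.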